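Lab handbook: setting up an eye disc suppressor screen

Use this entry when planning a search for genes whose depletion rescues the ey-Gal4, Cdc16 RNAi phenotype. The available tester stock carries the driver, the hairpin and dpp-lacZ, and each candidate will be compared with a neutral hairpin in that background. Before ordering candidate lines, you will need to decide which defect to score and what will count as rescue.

1. Establish the baseline in knockdown larvae lacking dpp-lacZ. In fly eye discs, this reporter turns the poor furrow progression of a partial Cdc16 knockdown into failure to form a furrow. A screen for restored initiation could therefore select genes that merely relieve that interaction.

2. Examine furrow morphology and stain for the neuronal marker Elav. Photoreceptors and a furrow at the posterior midline establish that differentiation started.

3. Breed knockdown siblings with and without your reporter insertion, at one temperature where the defect could still get worse. The enhancement is known for one reporter line with one hairpin and driver, so your stock needs its own check. Reporter-only controls cannot provide it, since healthy discs tolerate what weakened discs may not.

4. Compare furrow presence and the Elav-positive share of the eye field, because both can be scored without lacZ. A consistent difference identifies the reporter, or something inherited with it, as a modifier.

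5. Define rescue against the reporter-free defect, since that is what you want suppressors of. Keep the tester stock if severity matches, and otherwise rebuild it without dpp-lacZ before screening.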